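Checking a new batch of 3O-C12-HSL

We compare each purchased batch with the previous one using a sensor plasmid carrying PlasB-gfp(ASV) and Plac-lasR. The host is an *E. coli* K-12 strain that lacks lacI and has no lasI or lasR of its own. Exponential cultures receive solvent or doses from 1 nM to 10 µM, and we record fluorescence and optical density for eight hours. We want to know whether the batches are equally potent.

A cell reports this signal only if it makes enough LasR. In *Pseudomonas aeruginosa*, Plac-lasR can supply no detectable activity, so that species calls for a ΔlasI host with chromosomal lasR unless complementation has been shown. The evidence is limited and varies between labs. Our host is *E. coli*, where the lac promoter works, so use the sensor as it is.

1. Compare the old batch with solvent. This routine control checks the host and plasmid in your hands.
2. Subtract blanks and divide fluorescence by optical density. Inspect growth at each dose, because division dilutes GFP.
3. Choose one endpoint from both the low-dose and high-dose traces, because weak induction can appear later.
4. Confirm that both curves level off, and add doses near their midpoints if needed. Sensitivity depends on the setup, so 1 µM is not automatically the maximum.
5. Fit and compare the midpoints. Accept the new batch if the curves agree within normal replicate variation, since equally potent stocks should give the same response.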